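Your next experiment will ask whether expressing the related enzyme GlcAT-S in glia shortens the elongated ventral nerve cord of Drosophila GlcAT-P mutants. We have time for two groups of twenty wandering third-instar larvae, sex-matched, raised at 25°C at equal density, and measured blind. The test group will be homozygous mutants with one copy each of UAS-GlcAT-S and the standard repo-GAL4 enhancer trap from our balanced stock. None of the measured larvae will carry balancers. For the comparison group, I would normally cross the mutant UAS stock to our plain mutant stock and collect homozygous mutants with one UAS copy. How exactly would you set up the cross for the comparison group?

With only one comparison group, the choice is between matching the UAS insertion and matching the driver. The better control is the one that shares whichever element is more likely to alter cord length by itself. Sex, stage, temperature, density and balancers are already accounted for.

The proposed UAS-only group covers insertion effects and leaky GlcAT-S expression. Both are possible, but an undriven UAS transgene is usually weakly expressed, and nothing stated links its insertion site to the nerve cord. The driver is different. Standard repo-GAL4 is an insertion in repo itself and, as generally described, behaves as a recessive lethal allele of that gene. Repo controls glial differentiation, and glia are needed to condense and shape the cord. One copy may do little in a normal animal, but reduced repo function, or abundant GAL4 in glia, could modify an already elongated mutant cord. Against UAS-only larvae, such an effect would either mimic rescue or conceal it. Its size is unknown, but it has a direct route to the measured trait, so matching the driver takes priority.

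The comparison cross should therefore be the balanced GlcAT-P mutant stock carrying repo-GAL4 crossed to the plain GlcAT-P mutant stock. Virgin females from that same driver stock should serve in both crosses, mated to mutant UAS-GlcAT-S males for the test group and to plain mutant males for the comparison, which also matches the maternal contribution. Selecting against larval-visible balancer markers then gives homozygous mutants with one repo-GAL4 copy in both groups, with UAS-GlcAT-S present only in the test group.

This leaves a smaller risk that leaky expression or the UAS stock's background contributes to any shortening, but the driver-only group is the better use of the twenty comparison larvae.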